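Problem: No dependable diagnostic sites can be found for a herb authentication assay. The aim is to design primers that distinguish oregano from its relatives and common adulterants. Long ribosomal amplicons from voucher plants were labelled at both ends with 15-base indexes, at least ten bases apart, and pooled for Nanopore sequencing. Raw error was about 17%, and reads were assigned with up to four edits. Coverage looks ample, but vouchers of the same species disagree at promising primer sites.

Suspend primer design and check read assignment first. At four edits, one voucher can collect reads from others, since indels erode the separation between indexes and approximate searches can hit neighbouring sequence. The resulting consensus may carry dozens of errors instead of a handful, hiding real diagnostic sites and creating false ones.

1. Reassign the reads with both indexes required and a two-edit limit, independent of primer tolerance.
2. Count what survives quality and length filters. Each voucher needs 30 reads and preferably 100 or more. Permit three edits only for those under 30, and fill remaining shortfalls by resequencing.
3. Search each voucher's reads against local references. Other pooled herbs point to crossover, whereas co-amplified fungi will persist under strict matching.
4. Rebuild and polish. For a few deep vouchers, compare repeated subsamples with independent sequences, and sequence more if error is still falling.
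5. Choose primer sites from the new alignment.

Support for these edit limits is narrow, so verify that your setting lies below any surge in wrong-species reads.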